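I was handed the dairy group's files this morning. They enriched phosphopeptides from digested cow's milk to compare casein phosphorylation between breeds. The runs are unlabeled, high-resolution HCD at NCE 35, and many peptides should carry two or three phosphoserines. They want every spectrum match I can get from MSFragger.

At that energy most phosphates will be gone from the fragments, so I only need their combined mass. I'll disable variable phosphorylation and use labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899, plus delta mass localization and the −18.01056 fragment remainder.

Should I keep variable phosphate as insurance? At NCE 25 that would cost little, but here it predicts mostly missing ions. Omitting it should gain me perhaps 15%, compared with a few percent had they used TMT. Milk may give different margins, so I'll search one file both ways.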